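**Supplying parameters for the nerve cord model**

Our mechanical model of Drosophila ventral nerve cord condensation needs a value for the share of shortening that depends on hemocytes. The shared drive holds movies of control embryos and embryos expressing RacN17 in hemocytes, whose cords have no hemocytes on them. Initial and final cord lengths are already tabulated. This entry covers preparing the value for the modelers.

Hemocytes trapped by RacN17 keep depositing collagen IV in the head. These embryos develop gut herniation and deformed cords, and condense less than embryos lacking hemocytes.

1. Image hemocyte-free serpent mutants and control siblings instead, because trapping inflates the parameter.
2. Stain whole embryos at stages 13–14 and later, because bare cords cannot prove removal.
3. Analyze damaged embryos separately, because injury alters length.
4. Supply 1 − S(mutant)/S(control), where S is shortening divided by initial length.

Evidence is too sparse to correct the old movies. Compare both genotypes to check the bias.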